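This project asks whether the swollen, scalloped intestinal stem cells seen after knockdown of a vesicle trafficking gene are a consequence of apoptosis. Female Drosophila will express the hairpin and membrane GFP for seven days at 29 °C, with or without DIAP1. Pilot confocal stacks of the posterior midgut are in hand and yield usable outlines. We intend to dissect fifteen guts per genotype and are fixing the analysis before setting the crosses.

Design. Age-matched driver-only and DIAP1-only flies will accompany both hairpin groups. The DIAP1-only group is essential because this protein can increase stem cell area unaided, imitating a phenotype that survives the block. Reduced stem cell loss will verify its activity.

Size. We will infer apoptosis-independent swelling only if hairpin-plus-DIAP1 cells outgrow DIAP1-only cells. Comparable swelling will settle nothing.

Shape. Large cells tend to be more scalloped regardless of genotype, so pooled comparisons could suggest false persistence or false rescue.

1. We will record form factor (4π × area/perimeter²) alongside major/minor axis ratio, and obtain each genotype's Spearman correlation between form factor and area.
2. If they are related, we will choose an interval where the genotypes have similar areas and list cell counts, as large control cells may be scarce.
3. Within it, Mann–Whitney tests on gut medians will compare hairpin plus DIAP1 with each transgene alone.
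4. We will repeat this with shifted boundaries and with all cells.

Interpretation. Scalloping that exceeds the DIAP1-only level and matches the hairpin-only level is probably not mainly apoptotic. Other death mechanisms will remain untested.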